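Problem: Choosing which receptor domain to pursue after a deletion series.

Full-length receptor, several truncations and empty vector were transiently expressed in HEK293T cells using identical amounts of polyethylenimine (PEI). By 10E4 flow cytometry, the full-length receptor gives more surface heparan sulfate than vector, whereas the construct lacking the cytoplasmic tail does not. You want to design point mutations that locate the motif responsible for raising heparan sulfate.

The usual approach is to normalize each construct to vector and start mutating the tail, but this assumes that the vector wells show resting levels. PEI depletes surface heparan sulfate by promoting proteoglycan uptake. If the receptor opposes that uptake, you could spend months mapping resistance to your transfection reagent, however carefully the doses were matched.

Remedy: Before ordering mutants, repeat full-length, tailless, vector and a control membrane protein with both Lipofectamine and PEI. Harvest them alongside untreated cells, without trypsin. Rely on the lipid comparison only if its vector sample stains like untreated cells, and otherwise try electroporation. Check for comparable surface expression using a probe that does not bind heparan sulfate.

Divide each background-subtracted median by that of its own reagent's vector. If full-length receptor raises staining with both reagents and exceeds untreated cells, map the motif using the lipid. If it only moves PEI-treated cells back toward untreated levels, describe any motif as supporting PEI-dependent protection. Precedent for protection is thin, so measure the depletion at your own dose and harvest time.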